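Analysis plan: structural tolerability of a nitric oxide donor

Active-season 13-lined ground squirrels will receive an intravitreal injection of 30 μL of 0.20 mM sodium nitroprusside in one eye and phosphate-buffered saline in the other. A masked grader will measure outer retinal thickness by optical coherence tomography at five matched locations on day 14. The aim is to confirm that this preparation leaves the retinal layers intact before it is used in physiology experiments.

Compare the two eyes of each animal with an ordinary paired analysis. That comparison becomes misleading at 1.2–1.5 mM, where the same volume of nitroprusside leaves around half of saline-injected fellow eyes damaged and makes separate control animals necessary. Our 0.20 mM dose falls within 0.10–0.25 mM, which causes degeneration in neither eye, so the saline side is a sound structural reference.

We will average the five locations per eye, subtract the saline value from the treated value, and report the mean difference across animals with its 95% confidence interval.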